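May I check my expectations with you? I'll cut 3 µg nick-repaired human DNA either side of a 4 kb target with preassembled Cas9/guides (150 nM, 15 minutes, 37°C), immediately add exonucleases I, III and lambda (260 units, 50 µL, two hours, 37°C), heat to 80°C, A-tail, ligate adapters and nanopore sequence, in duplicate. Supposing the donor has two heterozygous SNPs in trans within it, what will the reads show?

Your enrichment depends on Cas9 staying on the target ends throughout digestion, so the first thing to weigh is whether it could fall off or be displaced. Cas9 releases cleaved DNA very slowly in vitro, typically over hours, and with guides oriented to protect the inner ends it is an effective barrier to exonucleases. You add the enzymes immediately, without an intervening cleanup or heating step that would strip it off. Some molecules will lose protection, but 3 µg of human DNA contains roughly 900,000 copies of the locus. Even allowing for inefficient library preparation and sequencing, protection would have to fail on most of them to threaten phasing. Losses should also affect both homologues alike, provided neither SNP alters a guide site or PAM.

The other question is whether anything could scramble the phase. Heating to 80°C inactivates the nucleases and releases Cas9, but is unlikely to separate a typical 4 kb duplex completely in a magnesium-containing buffer. You have no amplification step to generate template-switched products, and A-tailing does not copy across the SNPs. Each read therefore reports a strand from one original chromosome.

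You should see on-target reads of about 4 kb, with ends clustered near the cut sites, against some residual genomic background. Reads spanning both SNPs will fall into two roughly equal groups, one carrying the variant at the first site and reference at the second, and the other carrying the reverse. Each site alone will look about 50:50, subject to sampling noise at modest depth. A small minority, roughly a few percent or less, will appear to carry both variants or neither because of sequencing errors. Both duplicates should resolve the SNPs as being in trans.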